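A small loop of DNA, the hairpin adapter, has to be cut open before a sequencing library will amplify well. The cutting enzyme handles free adapter easily, yet leaves most of the product intact in a finished ligation. Some leftover probably inhibits it, and column cleanup largely solves the problem.

Vaccine analysts face something similar. A preservative accompanies their sample onto an antibody plate and reduces the signal, possibly by damaging the reagents, which can distort estimated potency. In each case, performance in a clean liquid fails to predict performance in the real mixture.

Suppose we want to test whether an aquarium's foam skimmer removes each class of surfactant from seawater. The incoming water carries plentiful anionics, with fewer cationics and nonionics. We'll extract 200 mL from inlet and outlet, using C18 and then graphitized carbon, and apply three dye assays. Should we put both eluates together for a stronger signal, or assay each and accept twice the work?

Notice that the treatment may change the target's surroundings as well as the target. Wherever those surroundings suppress detection, cleaning a sample can raise its reading. Our counterpart to the leftovers and the preservative is the anionic fraction, which hides cationics. If the skimmer removes anionics, the inlet will be more heavily masked than the outlet, and we could miss real cationic removal or even report a gain. Cationics, as it happens, also boost nonionic readings.

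Accept the extra work. C18 collects mainly anionics and carbon mainly cationics, so we have a partial cleanup already, provided we don't reverse it. Dry the eluates individually and redissolve each in about 4 mL of water. Run all three assays on each, and check for residual masking with cationic spikes. Then add the two amounts for each class, and compare those totals between inlet and outlet.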